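Seeing antibodies from three suppliers light up one band on a protein blot, a hasty reader would declare the protein identified. The band can belong to something else, probably because the antibodies recognise overlapping regions and make the same mistake. The real target may be a fainter band below.

Yeast genetics offers a counterpart. Bursting, sensitivity to a wall-targeting drug and a permanent stress signal all suggest a flimsy cell wall, yet all can come from a cell's failure to release glycerol. In both fields, apparently separate witnesses are open to a single deception.

Consider a project in protein evolution.

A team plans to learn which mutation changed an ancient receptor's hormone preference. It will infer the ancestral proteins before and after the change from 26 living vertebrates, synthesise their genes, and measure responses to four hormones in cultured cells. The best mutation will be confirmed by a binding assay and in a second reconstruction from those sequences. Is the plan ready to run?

Every confirmation here leans on the same initial inference, so one flaw could survive them all. The two reconstructions resemble the overlapping antibodies, while the assays, like the yeast symptoms, fit two different stories. The mutation may have arisen once, long ago, or repeatedly in later lineages. With few species, software can mistake the second story for the first, and the team would credit a mutation that arrived after the event.

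The plan needs another step, because showing that a mutation can cause a change does not show that it did. Misdating is only a possibility for this receptor, and checking it takes more species instead of more bench controls. The team should add relatives within each lineage, especially those that split off early, plus close relatives outside the group, then recalculate the tree and ancestors. A genuine culprit should stay on the original branch and still switch the revised older receptor. Until then, the accurate word is "sufficient".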